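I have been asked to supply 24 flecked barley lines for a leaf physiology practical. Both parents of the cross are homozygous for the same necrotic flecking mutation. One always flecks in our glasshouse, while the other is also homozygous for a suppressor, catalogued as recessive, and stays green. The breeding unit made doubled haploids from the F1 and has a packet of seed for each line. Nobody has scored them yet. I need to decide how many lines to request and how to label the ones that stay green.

A hasty estimate can get both the yield and the labels wrong if it puts heterozygotes in the wrong class. A normally recessive allele sometimes suppresses lesions in one copy, as sid2 does in Arabidopsis atips1. A selfed heterozygote then gives one quarter lesioned plants instead of three quarters, and two thirds of the clean plants are still segregating.

Could that affect me? These lines are doubled haploids, so each has either two suppressor alleles or none. There are no heterozygotes to misclassify, and the parents already show me what both homozygotes look like. I can use the ordinary 1:1 expectation without testing dominance.

1. I will take the flecked fraction as p = 0.5. Every line carries the flecking mutation, and about half should lack the suppressor.

2. For about 97.5% confidence, I need a number of lines N for which Np − 2√(Np(1−p)) is at least 24. Requesting 48 would only meet the target on average. With 64, I get 32 − 8 = 24.

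3. I will request 64 lines and sow several seeds of each, so that a germination failure does not cost me a line.

4. I will grow both parents alongside them, matching light, day length and age, and score once the flecking parent shows clear symptoms.

5. I will compare the counts with 1:1. Doubled haploid production can distort segregation, so if I fall short while the controls behave, I will request more packets.

6. I will label consistently green lines as homozygous for both mutations, and flecked lines as homozygous for the flecking mutation alone. Both kinds should breed true.

The effect of a single suppressor copy would matter if someone later crossed these lines and raised an F2. For this practical, I can send the request today.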